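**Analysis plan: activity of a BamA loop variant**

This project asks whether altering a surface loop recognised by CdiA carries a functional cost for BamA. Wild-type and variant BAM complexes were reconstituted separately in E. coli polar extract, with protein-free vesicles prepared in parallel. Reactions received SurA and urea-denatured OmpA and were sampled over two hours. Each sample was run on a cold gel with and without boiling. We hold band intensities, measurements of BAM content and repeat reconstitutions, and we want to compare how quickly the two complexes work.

The extract data will be analysed as collected. Polar extract is misleading when the readout is CdiA self-cleavage, because CdiA appears to use BamA as a docking site and then insert without its gating action. That assay should begin with DMPC, whatever lipids support folding. Our reactions contain OmpA as their only substrate and measure the very activity that extract is known to support, so no change of lipid is called for.

1. **Check the gels.** We will identify folded OmpA as the band that changes mobility on boiling. Saturated images will be replaced by shorter exposures before any measurement.

2. **Quantify folding.** After subtracting local background, we will calculate folded/(folded + unfolded) for each unboiled lane. The summed intensity will be checked across the time course to detect loss of substrate.

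3. **Assess unassisted folding.** Protein-free vesicles should yield little folded OmpA. We will plot their time course alongside the others and subtract it at matching times.

4. **Confirm comparable preparations.** We will check that both sets of vesicles contain all the BAM subunits and similar amounts of complex relative to lipid. Poorly matched preparations will be remade.

5. **Fit the curves.** Each time course will be fitted to F(t) = A × (1 − exp(−kt)), where A is the final yield and k is the observed rate constant. If the residuals show a lag, or no plateau is reached, we will compare times to a fixed folded fraction instead.

6. **Compare the complexes.** Each independent reconstitution will count as one replicate. We will report the variant-to-wild-type rate ratio with a 95% confidence interval calculated on the log scale, and report yields separately.

7. **Interpret the outcome.** An interval wholly below one will indicate slower OmpA folding by the variant under these conditions. A narrow interval around one will indicate little cost, while a wide one will be reported as inconclusive.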